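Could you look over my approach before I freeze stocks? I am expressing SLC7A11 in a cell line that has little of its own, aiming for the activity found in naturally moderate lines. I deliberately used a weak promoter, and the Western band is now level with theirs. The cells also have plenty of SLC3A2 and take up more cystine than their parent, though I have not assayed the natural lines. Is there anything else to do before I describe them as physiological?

Yes, put the natural lines into your uptake assay. With level bands, your cells probably import less than they do, and a weak promoter does not prevent this. The likely explanation is that introduced SLC7A11 has to win SLC3A2 from other transporters to get to the surface. Plentiful SLC3A2 may already be occupied, and beating the parent shows only that some of the new protein functions.

1. Make additional lines, including some with distinctly heavier bands than the natural ones.
2. Measure linear-phase [14C]cystine uptake in all of them alongside parent and references, without stress, using erastin or a knockout to verify the signal.
3. Convert background-corrected counts per cell to fold over parent.
4. Freeze the line that falls within your references' range, and describe it by that value. Expect its Western to look too strong.
5. Confirm that it responds to peroxide as the references do.

Support for this gap is limited to a few lines with C-terminally tagged constructs, so I cannot tell you how much extra protein you will need. Your side-by-side assay will settle that.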